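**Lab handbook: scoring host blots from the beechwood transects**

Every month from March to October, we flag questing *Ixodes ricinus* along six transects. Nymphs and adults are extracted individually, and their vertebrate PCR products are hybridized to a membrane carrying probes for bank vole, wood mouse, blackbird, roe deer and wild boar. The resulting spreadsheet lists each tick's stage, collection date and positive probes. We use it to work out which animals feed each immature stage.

Scoring each band as the latest meal is customary but misassigns hosts in adults. Larval DNA can withstand two molts and appear about as often as nymphal DNA, sometimes by itself.

1. **Enter adult bands as "larval or nymphal meal, stage unresolved."** Even one strong band may be the older meal.
2. **Read larval hosts from nymphs,** since they have fed once. Nymphal hosts require independent evidence, such as ticks taken off animals.
3. **Retain two-host adults** after excluding contamination and cross-hybridization, because both meals can persist.
4. **Test extracts in triplicate,** as aliquots can miss template.
5. **Divide each host's detections by all detections within each stage,** counting hosts once per tick. Missed meals make these shares of detected meals only.
6. **Challenge nymphal claims with (A − fL)/(1 − f),** using adult share A and questing-nymph share L from comparable cohorts. The larval fraction f is unknown, so conclusions must hold across all values giving nonnegative shares.
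7. **Blot adults reared on two known blood sources.** Carryover evidence is scant and conflicting across labs, so it may not hold here.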